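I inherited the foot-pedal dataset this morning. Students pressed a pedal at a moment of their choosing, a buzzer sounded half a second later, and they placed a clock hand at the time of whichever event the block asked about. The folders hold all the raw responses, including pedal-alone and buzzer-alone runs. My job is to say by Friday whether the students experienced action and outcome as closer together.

Corrected means won't settle it. If someone answers about the wrong event once in fifty trials, both means move inward by about 0.02 × 500 = 10 ms, just as binding would move them.

So I need individual fits with every trial retained. I'll fix pedal and buzzer normals from each student's baselines, both timed from the press, and fit one probability of drawing from the wrong distribution. Then I'll compare AIC with a no-change null and with causal-inference models that integrate the signals. I'll hold off writing "perceptual" unless causal inference beats both rivals.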